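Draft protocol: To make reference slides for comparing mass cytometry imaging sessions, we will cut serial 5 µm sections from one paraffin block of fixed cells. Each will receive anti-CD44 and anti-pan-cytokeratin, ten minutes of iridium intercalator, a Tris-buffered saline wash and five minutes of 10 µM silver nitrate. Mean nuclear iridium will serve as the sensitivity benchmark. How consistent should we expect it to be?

Comments: This benchmark assumes that one stain is unaffected by the next. Yet stains read in separate channels may form joint deposits, adding signal unrelated to their targets.

Any deposit scored as nuclear would enter your average, and uneven deposition could masquerade as instrument drift. Expect possible false iridium signal, of a size that can't be predicted. Silver nitrate following this intercalator can create flakes containing both metals at your concentration, and nobody has established why. Revise as follows.

1. Leave silver off all reference slides.
2. After the intercalator, wash for five minutes in Tris-buffered saline, dip in doubly distilled water and dry overnight.
3. Scale the two antibody channels between their 0.5th and 99.5th percentiles, clip, and average them for the outline.
4. Measure the benchmark on unscaled iridium.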